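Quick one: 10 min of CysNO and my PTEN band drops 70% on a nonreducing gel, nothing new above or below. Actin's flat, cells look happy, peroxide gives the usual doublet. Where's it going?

My best bet is that it's still there, in an oxidized form your antibody detects poorly. Ten minutes is very fast for losing 70% by degradation. Split the same SDS lysate, after removing any alkylator, and incubate with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25 °C in the dark. Do the same for untreated lysate. Quench with nonreducing sample buffer containing 100 mM maleimide and run them together, keeping the wells and stacker on for transfer.

Recovery with DTT but not ascorbate supports a disulfide, which S-nitrosothiols readily go on to form, provided your ascorbate works on a known S-nitrosothiol. Recovery with both suggests S-nitrosylation. The peroxide doublet only shows that your antibody sees the Cys71 to Cys124 disulfide, and a different oxidation may mask its epitope. That mechanism isn't certain, so probe the nonreduced sample with an antibody to a different region. If that one sees a full-strength band, you have your answer.

If both antibodies lose the band and DTT brings it back, PTEN is probably in mixed disulfides with many partners, spread too thinly to see or too large to transfer. Look for a smear or signal in the wells with a long exposure of the uncut membrane, ideally from a gradient gel with wet transfer.

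If DTT doesn't restore it, even heated at 100 mM, check the pellet, since PTEN may have become insoluble. Lyse a parallel well directly in hot reducing SDS buffer. Only if it's missing there too, with both antibodies, would I test degradation with 10 µM MG132 for an hour beforehand.

For the next run, wash off the CysNO and lyse with 40 mM fresh NEM in dim light, because leftover donor and free thiols can create disulfides in the tube. If DTT fully restores the band, report percent loss of reduced PTEN relative to untreated cells, normalized to total protein stain. The usual oxidized/(oxidized + reduced) ratio would miss the undetected protein and read near zero. To show S-nitrosylation itself, use a biotin switch with a no-ascorbate control.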